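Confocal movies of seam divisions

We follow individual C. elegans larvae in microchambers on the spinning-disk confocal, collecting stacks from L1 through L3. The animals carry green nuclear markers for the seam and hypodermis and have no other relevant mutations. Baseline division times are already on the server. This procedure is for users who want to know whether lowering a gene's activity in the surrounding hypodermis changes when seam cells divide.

1. Build an intron-spaced hairpin under dpy-7syn1. Your movies cover seam divisions, when the unmodified dpy-7 promoter is weakly active in those cells and could cause direct knockdown.
2. Inject the normal imaging strain and plan for a bright seam. Predicting loss in both tissues because worm RNAi is systemic can be badly wrong. A GFP hairpin, apparently under this variant, can darken the hypodermis without noticeably dimming its neighbor.
3. Record a GFP hairpin control at every stage you will film, recognizing carriers by a red co-marker. Reports of spread vary among labs, and the qualitative evidence for sparing leaves room for modest knockdown.
4. Lock laser power and exposure for each tissue using non-carrier siblings. Settings raised to reveal silenced nuclei may saturate seam nuclei.
5. Grade each larva's signals as absent, reduced or unchanged, because carriers differ.
6. If seam signal drops, film the construct in sid-1 mutants. Recovery implicates RNA transport, and continued loss points toward a leaky promoter.
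7. Once the control passes, target your gene and compare division times between carriers and non-carriers.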